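For women of average height beyond about 78, a pooled lung-function reference predicts larger volumes than any earlier ancestry-specific one. Its curve probably mistakes a changing ancestry mix for an effect of age, so healthy patients can seem to deteriorate.

In young minipigs, a skull opening gradually stops framing the same cortex as the bone remodels. Labelled sites slip under the rim, and their expression seems lost. Both comparisons assume that the part in view has stayed the same.

**Worked case.**

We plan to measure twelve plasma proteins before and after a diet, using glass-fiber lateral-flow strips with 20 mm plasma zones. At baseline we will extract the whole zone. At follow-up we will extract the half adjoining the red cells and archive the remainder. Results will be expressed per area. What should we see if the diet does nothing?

Here the visit replaces age, and the cut replaces the skull opening. Follow-up gives extra weight to one end of the zone. That end happens to be richer: the first 5 mm can yield almost twice as much per area as the rest, for no established reason. Expect a spurious rise of roughly a fifth.

Verify the profile for your strip design. At both visits, discard the first 5 mm and extract the entire 5 to 20 mm piece, filling a spare strip for the archive. Remove remaining strip-wide offsets by normalizing each visit's replicates to total protein, and keep uncorrected values, because a diet could change that total.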